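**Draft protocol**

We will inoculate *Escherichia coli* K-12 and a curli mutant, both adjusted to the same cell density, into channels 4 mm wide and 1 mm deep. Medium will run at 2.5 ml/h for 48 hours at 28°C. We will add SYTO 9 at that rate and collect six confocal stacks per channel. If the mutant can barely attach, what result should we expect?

**Comments**

Unequal seeding is the usual objection, but you have matched the inocula.

The weak point is that everything recovered is assigned to one structure, which then gains whatever came along with it. In the same way, virus particles collected with cell-released vesicles inflate the vesicles' apparent RNA cargo.

Your stacks can include free cells and loose aggregates, living or dead, because the shear is only about 1 mPa. Expect the mutant to look less defective than it is, by an amount that cannot be predicted. To remove those cells before imaging, amend the ending:

1. Increase the flow stepwise in spare wild-type channels until drifting cells disappear, with the biofilm intact.
2. Flush all experimental channels at that rate, for equal times, with medium at 28°C.
3. Return to 2.5 ml/h and add both SYTO 9 and propidium iodide.
4. Describe clumps as biofilm only if they remain and are viable.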